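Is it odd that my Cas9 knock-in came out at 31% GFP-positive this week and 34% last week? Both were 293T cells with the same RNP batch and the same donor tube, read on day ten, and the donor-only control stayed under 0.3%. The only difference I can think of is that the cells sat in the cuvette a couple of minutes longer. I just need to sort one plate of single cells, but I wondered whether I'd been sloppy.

No, 31% and 34% are effectively the same result, and nothing suggests you were sloppy. Separate electroporations often differ by more than that, so there's no reason to blame the extra minutes in the cuvette. With donor-only below 0.3% at day ten, leftover donor is contributing very little signal. Go ahead and sort from whichever culture looks healthier.

For the sort, I would do the following.

1. Split the cells a day or two beforehand so they are about 70% confluent. Fill a 96-well plate with 100 to 150 µL of complete medium per well. 293T cells usually clone well without conditioned medium.

2. Dissociate thoroughly, resuspend at about one million cells per mL in PBS with 1 to 2% serum and 1 mM EDTA, and strain just before sorting. Add a viability dye and bring untransfected cells to set the gate.

3. Sort live singlets in single-cell mode, ideally with a 100 µm nozzle. Take the middle of the positive population, since the very brightest cells can carry extra donor copies. Put about 100 cells in one corner well to help you focus the microscope later.

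4. Collect some remaining positives as a pool and freeze them once expanded, so you can get more clones without repeating the knock-in.

5. Mark wells with a single colony at days five to seven, and expand at about two weeks. One plate will commonly give a few dozen clones.

6. Screen about 12 by PCR across both junctions and for the unmodified allele, then sequence and keep two or three good ones. 293T cells often have three or more copies of a locus, so a green clone may still carry untagged alleles, with or without indels.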